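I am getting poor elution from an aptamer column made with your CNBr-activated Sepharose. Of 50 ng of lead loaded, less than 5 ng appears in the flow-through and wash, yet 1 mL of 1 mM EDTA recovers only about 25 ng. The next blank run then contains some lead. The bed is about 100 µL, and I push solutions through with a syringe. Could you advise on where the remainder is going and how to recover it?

The missing 20 ng or so is most likely still on the column and bleeding into the next run. Your EDTA is already in roughly 4,000-fold excess, but a syringe can push 1 mL through that bed in seconds, and lead may take minutes to leave the folded aptamer.

Apply 250 µL of your EDTA at room temperature, stop the flow for seven minutes, then collect it slowly. Do this three times and measure the fractions separately. If release is still slow, try 10 mM EDTA at pH 7.5 to 8, or warm the eluent and column to about 40 °C. Keep loading and washing at around 0.1 to 0.2 mL/min.

The next possibility is lead held on the support, frits or syringe. Run the same load through blocked Sepharose without aptamer in identical hardware. Appreciable retention there indicates nonspecific binding. Use acid-cleaned plasticware, and try loading in 5 mM MgCl₂ at pH 6.0 and washing with 5 mL of it, both at 4 °C, checking that your aptamer still holds lead. In dilute buffer, both the support and the DNA backbone can retain lead at sites that magnesium probably blocks. Avoid metal needles, use a separate syringe for elution, and finish with air to recover the held-up liquid.

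Some of the shortfall could also be analytical, although that would not explain the carryover. Spike 50 ng into 1 mL of eluent and measure it as a sample. If it reads low, prepare your standards in the same eluent.

The quickest test is to fill the used column with your present EDTA, leave it for 30 minutes, and collect. A substantial amount of lead points to insufficient contact time. If little appears, try 0.5 mL of 10 mM nitric acid and immediately return the column to neutral buffer. Keep this as a fallback, because repeated acid exposure depurinates DNA and degrades agarose.

Before reuse, wash with about 5 mL of loading medium, since residual EDTA will carry the next sample's lead straight through. Then run a blank including the elution step, aiming for less than 0.5 ng.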